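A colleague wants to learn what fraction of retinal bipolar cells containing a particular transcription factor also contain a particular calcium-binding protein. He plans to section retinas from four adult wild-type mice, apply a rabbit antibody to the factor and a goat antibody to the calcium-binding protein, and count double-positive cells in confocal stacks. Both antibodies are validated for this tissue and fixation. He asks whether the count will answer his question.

Go ahead with the double stain and count the overlap directly.

Co-staining can become circular when it is used to validate a reporter. A BAC construct said to replace a coding region with GFP may keep a short piece of the native protein, and an antibody against that protein can then detect the fusion. The two channels agree because they show one molecule. That possibility calls for junction sequencing, a comparison with nontransgenic tissue and, in the meantime, an independent cell-type marker.

These mice, however, are wild type, and both targets are native proteins. There is no reporter product for either antibody to detect and no junction to sequence. The ordinary procedure is enough.

1. Fix and section all four animals' retinas in the same way, sampling comparable regions so that location does not distort the comparison.
2. Block the sections and apply both primary antibodies at their validated dilutions. Follow with cross-adsorbed secondaries carrying well-separated fluorophores, and add a nuclear counterstain.
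3. Include the usual sections without primary antibodies to assess background, and sections with each primary alone to assess bleed-through and secondary cross-reaction.
4. Acquire the channels sequentially, keeping settings constant and avoiding saturation.
5. Set the criteria for a bipolar cell and for positive staining before counting. Score each channel separately, then inspect the optical sections to make sure that both signals belong to the same cell.
6. For each mouse, divide the number of double-positive bipolar cells by the number of factor-positive bipolar cells. Report the four values with their mean and spread, treating the animal as the replicate.

With those routine controls in order, he should report this fraction as the share of factor-positive bipolar cells that also contain the calcium-binding protein.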